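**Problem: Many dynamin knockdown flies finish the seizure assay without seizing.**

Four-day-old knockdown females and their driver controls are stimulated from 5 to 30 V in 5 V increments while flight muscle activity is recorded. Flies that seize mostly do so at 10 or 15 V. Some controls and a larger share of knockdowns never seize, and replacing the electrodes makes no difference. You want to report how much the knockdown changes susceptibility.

Test fresh flies on a ladder starting at 20 V alongside your existing ladder, and compare the fractions that seize. Subthreshold trains can apparently protect against later stimulation even across five-minute rests, to a degree that varies with genotype. Entering non-seizers as "threshold above 30 V" could therefore greatly exaggerate the knockdown's threshold.

1. **Pilot the higher start before lengthening pulses.** It should sit comfortably above typical responder thresholds on your rig.
2. **Randomize each genotype into two arms.** Use 5, 10, 15, 20, 25 and 30 V in one, and 20, 25 and 30 V in the other.
3. **Match the stimulation.** Give 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, until the first seizure. Identify failed preparations by checking giant fiber responses with single pulses.
4. **Analyze the fraction seizing first.** Apply Fisher's exact test between genotypes within each arm. Report low-start responders' seizure voltages separately as a selected subset. The high arm cannot locate thresholds below 20 V.
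5. **Quantify the schedule effect.** Calculate D = (knockdown − control, low start) − (knockdown − control, high start). Its approximate standard error is √Σ[p(1−p)/n] across the four groups, where p is the fraction seizing and n is the group size. With 20 flies each, expect a 95% interval of about ±40 percentage points.
6. **Interpret both arms together.** Resistance in both supports reduced baseline susceptibility, whereas resistance only in the low arm suggests stimulation history. Fit a censored threshold model only if each genotype's fractions agree across arms.
7. **Control for elapsed time.** Leave another high-start group mounted for an extra 15 minutes before testing.

The evidence for protection comes from small samples in one laboratory without a formal interaction test, and vesicle depletion remains an untested explanation. Some strains show little effect, so check each with its control and return to one ladder where the arms demonstrably agree. For highly sensitive mutants, use 1 V steps from 1 V.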